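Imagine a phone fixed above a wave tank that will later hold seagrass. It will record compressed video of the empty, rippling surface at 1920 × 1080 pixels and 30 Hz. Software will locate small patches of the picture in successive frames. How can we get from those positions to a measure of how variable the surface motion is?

Write measured position as x = p + e, assuming error e adds to true image position p. Then v(t) = x(t+1) − x(t) = Δp + Δe, so every false jump becomes apparent velocity.

On featureless flowing water at 512 × 512 and 60 Hz, uncompressed, KLT tracking's usual 31-pixel window and three pyramid levels make large jumps, and a 0.25-pixel forward-backward limit eliminates most tracks. A slower 129-pixel, one-level setup jumps less. An 8-pixel limit, adequate but not proven best, retains more tracks without shrinking e.

Your footage differs, so try both windows at both depths on one clip, and adopt whichever follows the ripples with few jumps.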